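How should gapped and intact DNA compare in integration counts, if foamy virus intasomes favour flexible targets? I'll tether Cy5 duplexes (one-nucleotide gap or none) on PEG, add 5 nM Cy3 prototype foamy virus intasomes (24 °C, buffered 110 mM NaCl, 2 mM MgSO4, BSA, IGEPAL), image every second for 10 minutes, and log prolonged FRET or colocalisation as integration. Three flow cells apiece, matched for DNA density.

A prolonged signal reports residence, whereas integration requires covalent strand transfer. Stuck or stably bound intasomes could therefore inflate the counts, and the question is whether that error is shared by both targets. Sticking to the surface should be similar at matched DNA density, and PEG, BSA and IGEPAL should keep it low. Even equal background cancels only in a difference, however, and pulls a ratio towards one. It would understate a gap preference.

Noncovalent binding to the DNA need not cancel at all, because a gap could hold intasomes longer. To create a false preference, though, unreacted complexes would have to persist for minutes and account for most of the excess. With magnesium present and active intasomes, target capture should usually end in release or strand transfer, whose product is very stable. A ten-minute recording should separate these reasonably well, provided that the duration threshold is well above transient dwell times and below the bleaching lifetime. Some overcounting is plausible, but a false ranking is unlikely. A denaturing gel of the products would establish covalent joining if absolute efficiencies are needed.

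The targets also differ in more than flexibility, since a gap introduces strand ends that the intasome might recognise directly. This limits the mechanistic conclusion, but does not undermine the prediction: a one-nucleotide gap acts as a hinge, and the intasome must bend its target sharply.

Under the stated hypothesis, gapped DNA should give clearly more scored integrations per tethered duplex, while intact DNA should show mostly brief or unresolved encounters and few lasting signals. If Cy5 lies near the gap, the extra events should cluster around a characteristic FRET value. The comparison is sound as planned, and that result would be consistent with a preference for flexible targets without proving that flexibility is the cause.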